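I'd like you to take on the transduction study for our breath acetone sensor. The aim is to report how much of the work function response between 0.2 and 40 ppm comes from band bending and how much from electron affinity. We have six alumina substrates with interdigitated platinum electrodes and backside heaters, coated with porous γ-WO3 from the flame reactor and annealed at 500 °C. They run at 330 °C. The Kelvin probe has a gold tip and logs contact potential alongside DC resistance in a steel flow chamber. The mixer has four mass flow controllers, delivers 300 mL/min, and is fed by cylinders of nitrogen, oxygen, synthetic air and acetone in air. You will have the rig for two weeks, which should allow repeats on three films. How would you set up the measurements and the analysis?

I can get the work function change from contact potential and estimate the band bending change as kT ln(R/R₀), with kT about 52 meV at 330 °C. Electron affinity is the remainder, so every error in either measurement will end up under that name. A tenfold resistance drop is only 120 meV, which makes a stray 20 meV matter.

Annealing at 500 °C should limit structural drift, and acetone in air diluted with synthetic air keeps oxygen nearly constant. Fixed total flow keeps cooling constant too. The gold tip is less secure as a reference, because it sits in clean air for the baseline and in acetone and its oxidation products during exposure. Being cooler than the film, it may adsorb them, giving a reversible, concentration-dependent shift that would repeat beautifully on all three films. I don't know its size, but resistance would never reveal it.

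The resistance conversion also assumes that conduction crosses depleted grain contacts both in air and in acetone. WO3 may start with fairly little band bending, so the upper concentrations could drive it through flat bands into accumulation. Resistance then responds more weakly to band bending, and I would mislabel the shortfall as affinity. Even while the contacts stay depleted, what tells me that the conversion factor is exactly kT? Nothing measured here does. If it were 1.5kT, I would invent about 60 meV of affinity decrease per decade of resistance drop. Removing oxygen cannot be assumed to settle the matter, since that could also change surface dipoles or reduce the oxide. With two signals and an unknown conversion, the split is not unique at any concentration.

I will first run the acetone sequence over heated, grounded gold foil to estimate the tip's contribution. Three films will then get repeated steps from 0.2 to 40 ppm in dry air, at constant oxygen and flow. For each, I will fit log resistance against work function and report the slope and any curvature, remembering that a proportional dipole change can hide within a straight line. Both contributions will be given as ranges for factors from kT to 2kT. I will suggest an affinity change only where it keeps its sign throughout and exceeds the gold response.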